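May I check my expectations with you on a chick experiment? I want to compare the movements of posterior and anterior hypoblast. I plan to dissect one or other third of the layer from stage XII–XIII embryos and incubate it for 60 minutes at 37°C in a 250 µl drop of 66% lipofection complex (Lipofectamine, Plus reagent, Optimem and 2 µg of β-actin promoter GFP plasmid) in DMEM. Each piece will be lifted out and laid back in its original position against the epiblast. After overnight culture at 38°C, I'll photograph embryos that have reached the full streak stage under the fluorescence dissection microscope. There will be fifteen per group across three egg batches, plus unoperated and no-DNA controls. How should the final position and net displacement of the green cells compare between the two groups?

Let's draw the blastoderm with the posterior edge at the bottom. As the streak forms, endoblast spreads in from the posterior margin and the hypoblast moves forward. Definitive endoderm then inserts from the streak and displaces it further, towards the germinal crescent. A posterior piece has much of the area pellucida to cross, while an anterior piece starts near its destination.

Now suppose we got a misleading map despite normal controls. Neither control could reveal complex carried over on the graft and transfecting epiblast, since neither contains plasmid. But the graft gets an hour in concentrated complex, whereas the host gets a thin, quickly diluted film, and the epiblast presents its basal side with a developing basal lamina. To change our answer, that residue would have to label about as many cells as the deliberate treatment. A few stray cells are more plausible, and a brief rinse would reduce them further.

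We could also be misled by a graft that fails to heal in and drifts or stays behind. However, hypoblast laid against epiblast normally reattaches and spreads well, and both groups get the same handling. Most posterior grafts would have to fail to erase the difference, and we would recognise failures as compact green clumps. Photographing each graft at placement gives us its starting point, which we can measure against the area pellucida borders to allow for growth.

So we expect both groups to finish anteriorly, in or near the germinal crescent, ahead of the streak tip. Posterior cells should show much greater net displacement, very roughly a millimetre or more, with some possibly trailing behind or lying laterally. Anterior cells should move only a short way, mainly spreading along the anterior and anterolateral rim. Your design should show these overlapping destinations and unequal journeys.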